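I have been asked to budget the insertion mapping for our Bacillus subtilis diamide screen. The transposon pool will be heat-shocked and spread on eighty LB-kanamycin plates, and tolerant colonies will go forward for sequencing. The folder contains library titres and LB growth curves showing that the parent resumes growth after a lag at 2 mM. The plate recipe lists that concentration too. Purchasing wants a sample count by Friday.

My sample count could be zero with that recipe. Broth cultures probably recover by consuming diamide together, whereas diffusion keeps replenishing it around scattered cells on agar. The plate dose may need to be tenfold lower. Before quoting, I will try fresh plates at 0, 50, 100, 200, 300 and 400 µM with our actual heat shock, antibiotic and inoculum. I want discrete, satellite-free colonies at 40 hours, and twofold errors can miss that window. Colonies per plate at that dose, times eighty, estimates my sequencing load before retesting trims it.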